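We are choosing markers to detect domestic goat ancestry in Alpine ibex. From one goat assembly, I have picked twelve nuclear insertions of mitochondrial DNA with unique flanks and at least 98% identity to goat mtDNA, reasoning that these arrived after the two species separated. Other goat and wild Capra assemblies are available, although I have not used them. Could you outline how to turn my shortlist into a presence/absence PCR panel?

Your panel depends on those insertions being young, so establish that before ordering primers. An assembly can apparently substitute true mitochondrial sequence inside a correctly placed old insertion, lifting about 90% identity to 98% and shrinking its apparent age roughly fivefold. Pure ibex might share such a locus and be scored as hybrids. The cause is not firmly established, and most candidates may be fine.

1. Retrieve each locus by its flanks from the other assemblies.

2. Align all copies to a single goat mitogenome joined to itself, and tabulate identity per assembly. Flag any copy several points above its counterparts.

3. Resequence flagged or uncorroborated loci from flank-anchored amplicons. Treat their ages as unknown meanwhile.

4. Keep loci whose goat sequences agree and whose flanks join cleanly in several ibex genomes. A gap does not count as absence, and an occasional ibex carrier could reflect introgression.

5. Design junction and empty-site assays, each with a nuclear primer, and measure allele frequencies in known goats and ibex before scoring unknown animals.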